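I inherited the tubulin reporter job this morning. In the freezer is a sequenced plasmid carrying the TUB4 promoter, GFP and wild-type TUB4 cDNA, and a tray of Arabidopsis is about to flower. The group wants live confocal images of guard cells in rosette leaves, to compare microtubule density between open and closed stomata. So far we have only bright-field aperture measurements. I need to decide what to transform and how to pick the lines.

My first question is whether this fusion will get into microtubules in the cells we care about. Wild-type GFP-TUB4 fails in roots, where it remains in the cytosol however many transformants one is likely to screen. For a root project I would change Thr166 to alanine. But our guard cells are in leaves, and the wild-type protein incorporates in aerial tissues. I can use the plasmid as it stands, which also leaves a candidate regulatory site intact.

First, I'll check the map for roughly 1.5 kb of promoter and for GFP in frame at the N-terminus of full-length TUB4. I don't need introns or a special linker. I won't swap in 35S, since driving the fusion that hard harms seedling growth and survival.

Second, I'll transform the plants and recover about ten independent lines. I'll judge them directly in rosette guard cells, keeping those with well-separated filaments and dim cytosol.

Third, I'll make sure the fluorescence peaks line up with an independent microtubule label. If some closed stomata look hazy, antibody staining should tell me whether they have fewer microtubules or just poor labelling.

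Fourth, I'll grow the candidates beside untransformed plants. Tubulin markers can cause helical growth, so I'll look at root length, skewing and twisted cell files, as well as leaf shape and stomatal aperture.

Fifth, I'll image open and closed stomata with identical settings. In each guard cell I'll draw a line cutting across the radial array, count the filaments it crosses and divide by its length. I'll average by plant before comparing conditions.

If anyone later wants shrinkage rates, I'll check those against a second marker. For now, the existing construct goes in as soon as the plants flower.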